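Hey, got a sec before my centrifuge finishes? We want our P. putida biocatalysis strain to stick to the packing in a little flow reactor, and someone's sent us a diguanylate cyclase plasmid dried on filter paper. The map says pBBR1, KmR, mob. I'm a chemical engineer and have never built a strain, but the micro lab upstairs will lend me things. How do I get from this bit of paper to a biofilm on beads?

Recover the plasmid in E. coli first. Soak the spot in 50 µL TE for ten minutes, transform 5 µL into competent DH5α, and select on LB with 50 µg/mL kanamycin. Miniprep and sequence it, and ask the sender whether it needs an inducer.

With your biosafety approval in place, transfer it by mating as a precaution, since electroporation may rearrange some pBBR1 cyclase plasmids. Borrow an E. coli pRK600 helper and mix 0.75 mL each of overnight helper, your transformant and P. putida. Wash, resuspend in 50 µL LB, and spot on a 0.45 µm filter on LB agar overnight at 30°C. Plate dilutions on kanamycin plus 100 µg/mL nitrofurantoin to kill E. coli.

Failing that, wash 3 mL of overnight P. putida three times in 300 mM sucrose and resuspend in 100 µL. Electroporate with 100 ng plasmid (2 mm cuvette, 2.5 kV), recover in LB for two hours at 30°C, plate on kanamycin, and sequence several clones' plasmids.

Wrinkly colonies at 48 hours are promising. Freeze several in 20% glycerol promptly, since nonsticky mutants take over.

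Load culture onto sterile beads, leave for two to four hours, then feed kanamycin medium slowly for two days. Aerate well, because packed beds quickly exhaust oxygen.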